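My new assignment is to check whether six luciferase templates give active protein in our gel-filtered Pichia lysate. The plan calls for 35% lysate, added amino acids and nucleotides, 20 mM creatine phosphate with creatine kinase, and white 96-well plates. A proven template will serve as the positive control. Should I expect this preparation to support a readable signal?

I'm inheriting a processing step, and a default can make something look feeble merely by suiting it badly. Poppies can seem unresponsive to an immune peptide just because they are grown in the sucrose medium used for Arabidopsis.

Gel filtration does handicap fructose-1,6-bisphosphate, probably by removing small molecules needed for glycolysis. That fuel can beat creatine phosphate about twofold in unfiltered Pichia lysate, yet loses after filtration, apparently even with NAD and phosphate added. But the penalty concerns a fuel that relies on the lysate's metabolism. Mine regenerates ATP through one supplied enzyme, and is the established choice for desalted lysate.

I expect a clear signal from the control. I'll use the lysate and recipe as specified, run each template in triplicate, and read them against no-template wells.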